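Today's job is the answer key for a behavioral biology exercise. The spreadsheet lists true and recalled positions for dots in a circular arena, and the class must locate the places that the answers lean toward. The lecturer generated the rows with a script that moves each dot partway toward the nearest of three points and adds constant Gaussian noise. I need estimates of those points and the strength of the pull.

These data arise from a pull toward exactly three points, plus noise. With human recall, I would not know the number or shape of the attracting regions. A prototype fit could then miss some, and I would need chains of reproductions to map the density. Here the script fixes both number and shape, so the ordinary fit is right. I will fit response = x + w(c − x) by least squares, where x is the true position and c is the nearest of three centers, try several starts, and report the centers and pull w.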